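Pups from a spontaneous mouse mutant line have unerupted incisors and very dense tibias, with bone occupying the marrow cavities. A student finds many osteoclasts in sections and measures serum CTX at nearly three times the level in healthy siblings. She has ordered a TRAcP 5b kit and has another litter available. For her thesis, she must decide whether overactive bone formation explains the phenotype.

Question 1. Does her CTX result show that the osteoclasts work?

No. CTX can be high despite minimal resorption per cell, probably because the cells are so numerous.

Question 2. Would dividing by TRAcP 5b resolve this?

It might not, because one defect can impair both resorption and TRAP secretion.

Question 3. What should decide the matter?

She should culture osteoclasts on bone slices, using spleens from both genotypes because the mutant cavities are filled, and calculate resorbed area per osteoclast for each mouse. If cells form but the mutant/wild-type confidence interval lies below her predetermined margin, resorption is defective, whatever the serum suggests.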